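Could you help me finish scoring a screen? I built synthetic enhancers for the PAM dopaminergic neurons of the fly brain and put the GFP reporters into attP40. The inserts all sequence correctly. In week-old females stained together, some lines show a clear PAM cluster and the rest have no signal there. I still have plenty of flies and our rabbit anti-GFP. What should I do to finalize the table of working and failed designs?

First find out whether the dark lines still have recognizable PAM neurons. Losing or altering those cells can make a good enhancer look silent, and neither attP40, sequencing nor your successful lines rules that out.

1. Add mouse anti-tyrosine hydroxylase (TH) to your GFP stain, in a separate channel. Use roughly ten week-old females per line, plus a working line as the reference for cluster size and brightness.

2. Identify PAM by its anterior medial position, since TH labels other clusters, and scan its whole depth.

3. Score GFP in TH-positive PAM cells as active, normal TH alone as no activity detected at this age, and neither signal as inconclusive.

4. For inconclusive brains, check the other dopaminergic clusters. Repeat the stain if they are blank too. Otherwise, try a second marker, a nuclear dye and an independent insertion. TH loss alone does not demonstrate death or implicate your design.

5. Give the table three categories, with brain counts. Keep inconclusive lines in the total when calculating the fraction that worked.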